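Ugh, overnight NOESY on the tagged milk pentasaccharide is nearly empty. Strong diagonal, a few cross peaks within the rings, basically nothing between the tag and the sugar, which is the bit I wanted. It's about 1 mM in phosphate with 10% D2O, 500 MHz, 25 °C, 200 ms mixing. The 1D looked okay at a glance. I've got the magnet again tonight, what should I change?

Run a ROESY tonight. At around 1 kDa, 500 MHz and 25 °C, your molecule is probably near the NOE zero crossing, whereas the ROE never passes through zero.

1. Use 250 to 300 ms mixing with a spin lock of about 2.5 to 4 kHz, within the probe's limits. Choose a version that suppresses TOCSY transfer, such as EASY-ROESY.
2. Favor scans at 1 mM. With 64 scans, 256 increments and a 2 s delay, it takes about 12 hours. Make sure the window covers the aromatics.
3. Exchange into D2O if there's time and you don't need NH contacts, since water suppression can erase nearby anomeric signals.
4. Check the tag's integrals and linewidths in the 1D. Oversized or extra sharp aromatics suggest free label, while broad ones suggest aggregation.

Spend the first hour on a short trial. Clear intraring and interglycosidic peaks, opposite in sign to the diagonal, mean you can leave it running. If ROESY gives trouble, fall back on NOESY at 5 °C with 400 ms mixing, preferably at higher field.

If the sugar peaks come up strongly but the tag only sees its immediate linker, it is probably mobile or pointing away, which is common after reductive amination, and a third night of the same is unlikely to help. With a 2-aminobenzoic acid tag attached that way, alkaline pH may recover a missing linker NH and its contacts by slowing exchange. Test with cold 1D spectra in H2O up to pH 10, checking that the CH shifts stay put as a sign of unchanged conformation.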